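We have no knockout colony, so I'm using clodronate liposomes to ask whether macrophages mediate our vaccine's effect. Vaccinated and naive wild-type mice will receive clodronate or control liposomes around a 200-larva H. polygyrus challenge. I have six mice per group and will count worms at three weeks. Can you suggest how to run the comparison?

Ordinarily you would compare all four final burdens, but that assumes depleted mice survive larval emergence on days 7–9. Clodronate can bring fatal gut bleeding even in vaccinated animals, so allow for losing over half.

That estimate is tentative. Pilot depletion in naive infected, vaccinated infected and uninfected mice, with humane endpoints and close observation on days 6–10. If deaths occur, collect matched samples on days 5–6 for larval establishment. Base the late comparison on vaccinated mice with and without depletion, report survival, and flag survivors' counts as possibly biased.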